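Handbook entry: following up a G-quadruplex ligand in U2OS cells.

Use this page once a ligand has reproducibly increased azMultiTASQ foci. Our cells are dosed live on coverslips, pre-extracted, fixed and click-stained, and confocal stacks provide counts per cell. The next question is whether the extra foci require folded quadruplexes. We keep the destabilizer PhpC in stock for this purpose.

The important detail is azMultiTASQ staining after pre-extraction and fixation. Under these conditions, PhpC alone can increase foci, concealing suppression if you simply compare ligand with and without it.

1. Set up vehicle (V), ligand (L), PhpC (P) and both (PL), so that each ligand treatment has its own baseline.
2. Give 20 µM PhpC for one hour, then add the lowest reliably effective, subtoxic ligand dose for four hours. PhpC binds weakly and benefits from a head start.
3. Score nuclei, without nucleoli, and cytoplasm separately at fixed thresholds, because the baseline tends to climb most in the cytoplasm.
4. Record P/V. The rise rests on thin evidence and may differ in our cells.
5. Compute R = (PL/P)/(L/V) from each experiment's means, and test log R across independent repeats. If L/V clearly exceeds one, R below one indicates a weakened ligand response.
6. Verify that PL − P is less than L − V and that spots remain resolvable, since a larger denominator or saturated counts can mimic suppression.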